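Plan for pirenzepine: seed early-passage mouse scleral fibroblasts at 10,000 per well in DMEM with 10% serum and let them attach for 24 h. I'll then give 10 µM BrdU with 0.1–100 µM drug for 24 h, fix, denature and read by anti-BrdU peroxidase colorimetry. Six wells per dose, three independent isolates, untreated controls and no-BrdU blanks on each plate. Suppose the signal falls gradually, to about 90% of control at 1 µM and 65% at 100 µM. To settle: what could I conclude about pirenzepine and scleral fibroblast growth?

Suppose you reported growth inhibition and it proved wrong, despite good blanks and untreated wells. The step those controls can't see is whether treated cells survived and stayed attached, since fewer cells also give less BrdU signal. To explain your whole effect, 100 µM pirenzepine would have to remove roughly a third of the labelled population within a day. That is unlikely for a hydrophilic drug that enters cells poorly, especially in 10% serum. Even the dihydrochloride adds only about 0.2 mM acid, which DMEM easily buffers. A shallow decline over two log units also fits poorly with the usually steep onset of nonspecific killing. A parallel live/dead stain at the top dose would settle it cheaply, but I would expect mostly healthy cells.

The other way to go wrong is to attribute the effect to M1 receptors. Pirenzepine binds M1 at roughly 10–20 nM and the other subtypes at tens to hundreds of nanomolar. At 1 µM, unless substantial agonist is competing, M1 should be almost fully occupied, yet you see only a 10% fall. Most of the effect develops where subtype selectivity is lost and non-muscarinic actions become possible. That limits the mechanism you can claim, without undermining the measurement.

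You could conclude that pirenzepine modestly and concentration-dependently reduces DNA synthesis in cultured mouse scleral fibroblasts growing in serum, by about 10% at 1 µM and 35% at 100 µM over 24 hours, most likely through slower proliferation. The 10% fall is small enough that the overall trend carries the argument. Half-maximal signal was not reached, so report the concentration needed for 50% inhibition as above 100 µM. The result would not establish M1 mediation, a 35% fall in cell number, or the same action in the intact sclera.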